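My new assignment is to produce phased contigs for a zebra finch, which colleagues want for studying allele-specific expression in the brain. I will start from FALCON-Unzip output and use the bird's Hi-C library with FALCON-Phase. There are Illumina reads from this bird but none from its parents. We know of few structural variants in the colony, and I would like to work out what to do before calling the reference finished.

My colleagues need both alleles, so I should check that phasing keeps them. I would have expected it only to shuffle blocks, but the default placement shortens contigs to their alignment ends and can shed tens of megabases. That is established for just one purged, supplemented cassava assembly, and untouched FALCON-Unzip contigs from a bird could differ.

Having few known structural variants doesn't excuse me. Repeats, fragmentation or mispairing might also leave ends unaligned.

I'll save the input's combined primary and haplotig length and its Merqury results, then measure the default run the same way. I need unzip-style files so that shared sequence isn't counted twice, and a separate total for unplaced haplotigs. The warning sign will be reduced length together with more missing heterozygous k-mers.

If those k-mers belong to trimmed ends, I'll patch coords2hp.py to use each haplotig from end to end and make sure they are recovered. A modest rise in homozygous duplication wouldn't count against the patch, since either script can produce it. If hardly any unique sequence is lost, I'll deliver the default run.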